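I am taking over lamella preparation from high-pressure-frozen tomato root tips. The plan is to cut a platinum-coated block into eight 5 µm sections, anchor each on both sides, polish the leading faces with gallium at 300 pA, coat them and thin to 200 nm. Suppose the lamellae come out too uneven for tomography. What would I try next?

Wobbling sections would be the common suspect, but these will be held on both sides. What catches my attention is that the finishing cut starts in an exposed surface. Bumps where a beam enters probably become furrows further down, and a coating laid over furrows can have holes.

Here the entry surface is each section's top, freshly cut and bare whatever the block received. If I simply dropped to 50 pA, I could spend much longer polishing, still get thickness streaks, and wrongly blame the tissue.

So I would protect the tops first, with about 20 seconds of organometallic platinum, the grid square to the injector. Next I would polish through that cap at 30 kV and 1 nA, the grid square to the beam, and only then coat the faces for about 60 seconds at 10°. Success varies between labs, so I would try one section, checking for a smooth face before the second coat and a void-free platinum band by cryo-TEM.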